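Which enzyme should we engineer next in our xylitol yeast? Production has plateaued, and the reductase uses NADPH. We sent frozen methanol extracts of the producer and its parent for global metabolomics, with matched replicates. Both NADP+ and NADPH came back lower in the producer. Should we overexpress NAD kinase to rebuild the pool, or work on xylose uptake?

Choosing NAD kinase now could mean fixing a shortage that does not exist, because the pool might even be larger. Both cofactors decay and interconvert in ordinary extracts, and engineering can change extract chemistry enough that losses and ion suppression differ between strains. Matched replicates simply repeat that bias.

Look first at precursors, pentose phosphate intermediates and products of NADPH-dependent reactions. A conflict is a warning, but consistency does not settle it.

Then grow about five new cultures per strain. Harvest rapidly into cold 40:40:20 acetonitrile:methanol:water with 0.1 M formic acid. After three minutes on ice, add about 9 µL of 15% ammonium bicarbonate per 100 µL. Spin cold and run targeted LC-MS that day against fresh curves for each form.

Confirm that this works in your yeast by spiking each form separately at extraction and checking recovery and conversion. Any recovery gap between strains must be well below the claimed difference. Compare summed moles per protein. A confirmed decrease makes NAD kinase worth testing, although it does not prove that the pool limits production.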